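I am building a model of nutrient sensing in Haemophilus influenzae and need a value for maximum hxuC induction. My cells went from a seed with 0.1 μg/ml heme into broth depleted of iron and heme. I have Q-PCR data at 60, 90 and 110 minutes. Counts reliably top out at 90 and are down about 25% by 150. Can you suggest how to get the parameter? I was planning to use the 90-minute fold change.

That value could build starvation noise into every prediction. Your later decline, although modest, means the RNA may already have been unreliable when counts topped out. Nobody can give you a safe cutoff, so the 60-minute sample needs checking too.

Rerun with roughly 2 μg/ml heme in the seed, treating that as a first guess. Require sustained counts through 150 minutes, agreement in total RNA and hxuC yields among independent cultures at all three times, and induction that reverses on refeeding. Fit your parameter using the lowest seed concentration that passes.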